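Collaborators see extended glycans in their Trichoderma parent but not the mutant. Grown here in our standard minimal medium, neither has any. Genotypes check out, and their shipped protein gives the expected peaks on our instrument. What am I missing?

Most likely it's the growth conditions. Fungal glycan extension can depend on the medium, and if yours leaves the pathway off, the parent will look like the mutant.

Get their exact recipe, including carbon source, trace metals, pH, aeration and harvest time, and ideally some of their medium. Grow both strains in both media side by side, with uninoculated blanks. If extension returns only in the parent in theirs, adopt that medium.

Failing that, harvest earlier and check the final pH, since secreted mannosidases can trim glycans in old, acidified cultures. Their shipped protein also bypassed your harvest and purification, so confirm that you collect the same fraction. If you still disagree, exchange frozen culture samples to separate growth from preparation.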